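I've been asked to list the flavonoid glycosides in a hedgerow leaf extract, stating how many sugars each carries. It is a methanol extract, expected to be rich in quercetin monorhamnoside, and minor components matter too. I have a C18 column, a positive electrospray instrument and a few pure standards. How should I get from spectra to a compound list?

I'll be counting detachable units on molecules that must first survive ionisation. Whenever preparation or detection supplies enough activity to move such units around, some of the variety observed may be newly made. Proteins synthesised in cell lysate are an example: the lysate's enzymes can add phosphates, so the protein enters its assay already modified.

My equivalent of the lysate is the ion source, and my movable unit is rhamnose. I'd have allowed for losing it. If it can also be gained, I could list a diglycoside that the leaf never made and dismiss the real monoglycoside as its fragment.

Gain does apparently occur with bacterial mono-rhamnolipids, which can give weak di-rhamnolipid ions, probably from rhamnose freed in the source. For flavonoids that is only a suspicion, so I'll test it. I'll inject pure monorhamnoside at the extract's concentration and look 146.0579 Da higher, at exactly the same retention time. I'll also confirm with standards that my gradient separates mono- from diglycosides.

Then I'll overlay each candidate pair and enter two compounds only where there are two peaks. A faint heavier ion tracing its partner's outline gets flagged as a possible artifact, with no presumption that it's the parent. If an important assignment remains uncertain, I'll purify the peak and count anomeric signals by NMR.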